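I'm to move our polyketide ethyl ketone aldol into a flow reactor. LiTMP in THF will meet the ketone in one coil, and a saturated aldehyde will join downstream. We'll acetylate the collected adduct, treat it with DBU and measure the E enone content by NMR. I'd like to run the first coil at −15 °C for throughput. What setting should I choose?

My final isomer ratio will come from the whole sequence, including that first coil, because DBU can't be assumed to level out differences. In flasks, the few known examples give excellent E selectivity with enolization up to −50 °C, but around 3:1 E/Z above −30 °C. Flow needs its own check. I'll monitor the stream temperature, collect small lots enolized at −50 °C and −15 °C with everything else matched, and compare crude spectra after elimination. Unless the warm lot is also clean E, the coil stays cold.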